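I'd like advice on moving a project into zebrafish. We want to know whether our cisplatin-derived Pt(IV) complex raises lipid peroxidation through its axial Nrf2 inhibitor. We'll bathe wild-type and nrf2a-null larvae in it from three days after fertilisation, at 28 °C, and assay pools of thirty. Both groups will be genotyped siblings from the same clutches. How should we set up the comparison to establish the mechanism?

Genetic background is what most people would query, but using siblings takes care of that.

I'd look harder at the fact that the animal has to finish making your drug, and you are removing a gene that may help it do so. A mutant that converts less precursor sees less active compound. Its weak response then looks exactly like the result of losing the target.

Your complex needs reduction to release both cisplatin and the inhibitor, and Nrf2 helps maintain the supply of reductants. In cultured cells, its loss can lower the cystine transporter SLC7A11, and blocking cystine import can slow Pt(IV) reduction. If larvae behave similarly, you would overstate the inhibitor's role and wrongly dismiss platinum. Even the cell results are mixed, so in fish this is a suspicion to test.

Design the experiment on the understanding that an unresponsive mutant cannot establish mechanism alone, even with a high baseline and a working positive control. Give both genotypes vehicle, prodrug, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin shows what platinum does when no reduction is required.

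At several times, wash parallel pools and measure total platinum for uptake, then intact prodrug and released inhibitor by LC-MS. Don't substitute a glutathione assay, because Pt(IV) reduction can depend on protein cysteines instead. Less release at similar uptake indicates impaired activation. Read a lost response as evidence for the target only when both measures match and the assay has room to rise.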